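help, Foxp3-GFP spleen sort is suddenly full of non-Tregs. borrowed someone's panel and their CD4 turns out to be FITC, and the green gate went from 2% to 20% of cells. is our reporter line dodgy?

Your line is almost certainly fine. FITC and GFP are read in the same detector, so your green gate is now collecting all the CD4 T cells. About 20% of splenocytes is right for CD4 cells, just as 2% is right for Tregs. Compensation can't separate the two on a conventional sorter.

Swap the CD4 for APC or BV421, whichever the panel leaves free, and check that nothing else in it uses FITC, Alexa Fluor 488, BB515 or a green viability dye. Use unstained reporter splenocytes as the GFP compensation control and wild-type cells to set the negative boundary. Gate on live singlets, then CD4, then GFP, expecting roughly 10 to 15% of CD4 cells to be positive.

For quick reassurance, run some reporter cells without the FITC antibody, and the green gate should return to about 2%. Only if it stays high would I revisit the gate settings and genotype.

The cells you already sorted are essentially total CD4 cells, so don't use them as Tregs. If they're precious and still fresh, stain for CD25 in APC or another free channel and re-sort the brightest cells, then check purity by intracellular Foxp3 on an aliquot. Otherwise, start with unstained leftovers or a new spleen.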